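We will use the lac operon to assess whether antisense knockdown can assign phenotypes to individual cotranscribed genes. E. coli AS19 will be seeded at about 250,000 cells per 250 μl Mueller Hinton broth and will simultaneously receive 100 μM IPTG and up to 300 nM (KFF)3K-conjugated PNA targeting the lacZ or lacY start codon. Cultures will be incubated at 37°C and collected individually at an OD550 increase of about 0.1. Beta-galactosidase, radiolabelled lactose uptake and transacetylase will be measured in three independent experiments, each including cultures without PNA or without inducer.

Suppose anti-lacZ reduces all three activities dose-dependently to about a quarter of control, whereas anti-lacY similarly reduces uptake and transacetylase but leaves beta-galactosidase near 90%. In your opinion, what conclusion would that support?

The telling detail is that beta-galactosidase stays near 90% with anti-lacY. A peptide-linked PNA could conceivably depress growth or protein synthesis generally, lowering all three activities and imitating operon-wide silencing. However, both PNAs share the same carrier, chemistry and dose range, so general toxicity should also have lowered beta-galactosidase in the anti-lacY cultures. Collecting each culture at the same OD increase further ensures comparable biomass even if growth rates differ. Toxicity is therefore a poor explanation for a fourfold fall that follows gene order.

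The genes are transcribed in the order lacZ, lacY, lacA, and each PNA suppresses its target and everything downstream, while the upstream gene is largely spared. This supports a polar effect. Blocking translation probably leaves the mRNA unprotected by ribosomes, favouring premature termination or degradation, although activity assays cannot distinguish these mechanisms.

Antisense knockdown therefore cannot by itself assign a phenotype to the targeted gene in such an operon, because the phenotype could belong to any downstream gene. Assignment would require complementation with individual genes.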